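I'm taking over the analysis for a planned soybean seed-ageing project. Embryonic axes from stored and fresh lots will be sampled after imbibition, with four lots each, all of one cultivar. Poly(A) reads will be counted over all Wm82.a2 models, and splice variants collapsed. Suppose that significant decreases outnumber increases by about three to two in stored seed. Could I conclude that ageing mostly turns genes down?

Genetic background would be the first objection, but every lot is the same cultivar. What bothers me is that the argument is a vote, and a vote misleads if one voter holds many ballots. Features that all measure one underlying quantity land on the same side, so they can create a majority by themselves.

Wm82.a2 gives rRNA dozens of ballots, because it lists that many ribosomal DNA segments as genes. If stored-seed libraries carry less rRNA, those models can pass the significance, fold-change and abundance cutoffs together, and as separate loci they survive the collapsing of variants. The evidence is slim, but they can make up a quarter to a third of one direction. Losing a third would turn my three to two into a tie.

So I can conclude nothing about the imbalance until I've counted them apart. I'll flag transcripts with about 90% identity to nuclear or organellar rRNA over 100 bases, renormalize and retest without them, and put both sets of totals side by side. A fall in the flagged block might be carryover or real rRNA loss, and deciding would take an assay on unselected RNA. I'll claim mostly reduced expression only if the excess survives in the cleaned list.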